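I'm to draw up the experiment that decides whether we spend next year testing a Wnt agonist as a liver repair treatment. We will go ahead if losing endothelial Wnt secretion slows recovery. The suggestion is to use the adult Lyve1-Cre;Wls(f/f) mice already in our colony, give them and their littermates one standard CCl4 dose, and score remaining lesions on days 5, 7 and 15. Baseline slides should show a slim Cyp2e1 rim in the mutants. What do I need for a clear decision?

A late lesion score comes from two things: how much tissue was damaged, and how much of that has since been repaired. I can read it as repair only when the first is comparable between groups.

In this line it won't be. Mice that already lack endothelial Wls have normal day 2 ALT/AST after one dose, no perivenous macrophage infiltrate and no obvious architectural change. The Cyp2e1 rim tempts me to expect a small ring of necrosis, but that overestimates the injury. Their clean sections would look like excellent recovery, and we could drop the agonist project without ever having tested its premise.

Here is what I need instead.

1. I'll obtain Cdh5-CreERT2;Wls(f/f) mice and Cre-only littermates with no prior tamoxifen, and split each genotype between CCl4 and vehicle.
2. On day 0, I'll give 1 μL/g CCl4 intraperitoneally as a fourfold dilution in corn oil, or oil alone.
3. Afterwards, all groups will get intraperitoneal tamoxifen at 250 mg/kg on each of three successive days.
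4. I'll try this first in about three mice per genotype, plus vehicle-treated mutants, comparing ALT/AST on days 1 and 2 and necrosis on day 2. Matching injury lets me proceed. Unequal injury means I can't put later differences down to repair alone.
5. In the main cohort, I'll measure day 2 ALT/AST and stain for F4/80 on day 5, expecting similar enzyme rises and infiltrates in both genotypes.
6. On days 5, 7 and 15, I'll score lesions and stain for glutamine synthetase, Cyp2e1 and E-cadherin.
7. I'll read each genotype against its own vehicle group. Almost absent glutamine synthetase, narrow Cyp2e1 and perivenous E-cadherin also develop within two weeks of deletion alone, so that pattern won't count as evidence of failed repair.

I'll recommend the agonist work if mutants that start with comparable injury resolve their lesions more slowly.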